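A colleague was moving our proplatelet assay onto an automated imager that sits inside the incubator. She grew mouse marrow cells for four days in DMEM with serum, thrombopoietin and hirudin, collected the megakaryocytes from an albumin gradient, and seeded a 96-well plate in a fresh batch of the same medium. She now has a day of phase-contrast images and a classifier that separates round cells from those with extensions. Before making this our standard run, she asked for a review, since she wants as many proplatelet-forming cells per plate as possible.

The most useful change is to seed the imaging plate in serum-free medium. Reusing the growth recipe is natural, but it tends to lower the fraction of cells that extend. Megakaryocytes mature through repeated endomitotic cycles, yet they make proplatelets almost entirely in G1, and removing serum appears to keep them there. I would revise the run as follows.

1. Keep the three to four days of growth in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. An earlier arrest could restrict ploidy.
2. Run the albumin gradient, wash gently without serum, and resuspend at once in warm, serum-free DMEM. Marrow cells usually need hirudin in serum, but they respond to starvation without it. Use one thrombopoietin level across comparisons, as its value at this stage is uncertain.
3. Schedule hourly scans for 24 hours. Have the software report 100 × megakaryocytes with proplatelets / total megakaryocytes.
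4. Export raw counts and assess viability, because the score also rises when round cells die or disappear.
5. Inspect the classifier's calls. Starved cells have smaller, more numerous tips, and true proplatelets should be beaded and rich in tubulin.
6. Fix a companion plate at three hours to look for brighter cyclin D1, and another at four hours to look for more cells with clustered, pericentrin-positive centrosomes. Ki67 may rise, so its persistence does not mean the switch failed.

Support for this change comes from one laboratory, and results elsewhere are mixed. Before adopting it, she should divide at least three independent preparations between complete and serum-free medium, using spare serum-free wells to test hirudin and thrombopoietin.

Later plates examining shape, cell cycle control or stimulants should retain serum-containing wells. For projects that cannot omit serum, she can try 50 nM palbociclib, a CDK4/6 inhibitor, against vehicle. Adding it to starved cells has no established benefit.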